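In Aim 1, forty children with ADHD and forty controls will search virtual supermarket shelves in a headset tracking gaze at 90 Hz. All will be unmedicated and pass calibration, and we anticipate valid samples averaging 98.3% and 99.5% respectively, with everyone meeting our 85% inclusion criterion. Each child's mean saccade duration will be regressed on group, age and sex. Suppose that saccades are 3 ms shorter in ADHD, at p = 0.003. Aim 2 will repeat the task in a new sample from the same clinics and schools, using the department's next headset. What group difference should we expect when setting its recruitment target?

The usual answer is 3 ms, shrunk a little because first estimates run high. The population and task stay the same, and both groups have excellent tracking. What could make the difference vanish? The headset is changing, so I should ask whether the old one could have created it.

Are medication or failed calibration candidates? No, the design excludes both. Is missing data? It looks trivial, but the ADHD group loses 1.7% of samples and controls lose 0.5%. The 85% criterion does nothing about that gap, and neither does adjusting for age and sex.

Could so little loss produce 3 ms? At 90 Hz, samples are 11 ms apart. A 50 ms saccade spans four or five, and velocity estimates also depend on their neighbors. If losses are scattered, an extra 1.2% would touch roughly 5 to 8% more saccades. A detector that ends an event at a gap could turn each into one or two fragments of about 20 ms. That lowers the mean by roughly 2 to 4 ms, which matches your effect. The small p value would not protect you, because the bias is systematic.

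What favors a real difference? Children with ADHD might make smaller, and therefore briefer, saccades. And if the loss is mostly long blinks, few saccades would be cut. Both are possible, but valid sample percentages cannot tell me. A new headset with different dropouts or gap filling could erase an artifact entirely.

So I would not power Aim 2 on 3 ms. I see a substantial risk that the transferable difference is near zero, though I cannot call that certain. First impose the ADHD recordings' gap patterns on the control recordings, matching total loss, and rerun the same detector. Base recruitment on the difference that survives. If little does, use the smallest difference that would matter scientifically.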